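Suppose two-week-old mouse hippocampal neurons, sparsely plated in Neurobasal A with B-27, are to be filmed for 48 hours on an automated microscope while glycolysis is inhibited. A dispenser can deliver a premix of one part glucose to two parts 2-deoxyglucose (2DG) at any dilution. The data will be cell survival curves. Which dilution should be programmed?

Each curve arises from two concentrations. Dividing one by the other discards their scale, which is harmless only if survival ignores scale. Here it does not: at 1:2, death rises as both concentrations fall, though limited evidence sets no threshold. Curves for low glucose alone omit the inhibitor, so they cannot clear a mixture. It follows that each pair needs its own test. Program 10 mM glucose with 20 mM 2DG, alongside normal medium and glucose-matched mannitol wells. Proceed if survival matches both and NADH/NAD+ at two hours is below the mannitol control's.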